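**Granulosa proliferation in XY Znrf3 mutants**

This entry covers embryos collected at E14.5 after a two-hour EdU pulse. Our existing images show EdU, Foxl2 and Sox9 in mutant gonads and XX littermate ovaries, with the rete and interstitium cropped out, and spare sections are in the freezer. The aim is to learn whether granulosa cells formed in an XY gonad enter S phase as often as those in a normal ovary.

1. Stain spare sections for Pax8, Foxl2, Sox9 and EdU. Expanded, Foxl2-expressing supporting-like cells appear to spread beyond the mutant rete, so cropping leaves them contaminating the index.
2. Threshold Pax8 against negative-control background, because the Foxl2-rich ones express it weakly.
3. Among Foxl2-positive cells lacking Sox9 and Pax8, calculate the percentage with EdU. Score Foxl2/Pax8 cells separately, since a changed cell mixture could mimic changed proliferation.
4. Keep the comparison provisional until single-cell RNA sequencing confirms the populations, because this panel is unvalidated and no known marker separates them cleanly.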